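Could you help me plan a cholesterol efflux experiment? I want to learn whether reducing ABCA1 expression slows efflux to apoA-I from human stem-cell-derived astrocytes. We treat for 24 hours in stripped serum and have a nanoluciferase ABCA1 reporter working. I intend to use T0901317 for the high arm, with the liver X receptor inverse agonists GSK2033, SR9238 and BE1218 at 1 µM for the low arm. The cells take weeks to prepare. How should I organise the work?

Spend your first plate establishing who belongs in the low arm. BE1218 may raise ABCA1 despite its label and its relatives: it partially activates the reporter in astrocytoma cells, where your other two suppress it. Mixing them could make a real efflux effect disappear. That assignment is provisional and conflicts with earlier reports, so let your astrocytes settle it.

1. Titrate each ligand up to 1 µM under your efflux treatment conditions, including vehicle and a T0901317 curve. Higher SR9238 concentrations can give spurious nanoluciferase activation.

2. Score each as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). At your chosen dose, put clearly negative compounds in the low arm and partial activators in an intermediate arm. Leave differences within replicate error unranked.

3. Confirm endogenous ABCA1 transcripts and viability. SRC1 recruitment to LXRβ by TR-FRET adds support, although full recruitment need not mean full induction.

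4. Fix the arms, then measure efflux for each compound separately. Interpret causation cautiously, because these ligands affect other genes, and T0901317 and reportedly GSK2033 also activate other nuclear receptors.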